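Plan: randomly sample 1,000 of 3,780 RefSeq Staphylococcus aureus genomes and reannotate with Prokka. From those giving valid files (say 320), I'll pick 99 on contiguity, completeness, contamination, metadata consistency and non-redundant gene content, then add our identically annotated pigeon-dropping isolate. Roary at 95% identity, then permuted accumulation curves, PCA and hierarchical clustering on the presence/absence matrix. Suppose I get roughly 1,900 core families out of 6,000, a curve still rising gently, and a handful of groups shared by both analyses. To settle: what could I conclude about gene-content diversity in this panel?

If this analysis misled you despite clean quality metrics, I would look first at which genomes got in. RefSeq is rich in near-identical clinical isolates, which pass every quality check but can flatten accumulation curves and create tight clusters. Many would have to survive into your 99 to drive the result, and selecting for non-redundant gene content makes that unlikely. That filter instead favours variety, so the frequencies and slope describe your curated panel.

The other hidden step is family assignment. Broken genes and alleles below 95% identity can masquerade as accessory families, and PCA and clustering would inherit the same errors because they share a matrix. However, artefacts would need to explain most of the 4,100 non-core families to overturn the picture. With contiguous, identically annotated genomes from one species, modest inflation is much likelier, and 1,900 core families is reasonable for S. aureus.

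You could conclude that the panel has a conserved core and substantial, structured accessory diversity. About 32% of families are core, making up roughly 70–75% of a typical genome. The gently rising curve shows that additional panel members still contribute new families, which is compatible with an open pangenome without proving one. The groups are sets of genomes with similar gene content, probably clonal lineages, which sequence typing could confirm. You can place the pigeon isolate among them, although that would not establish host adaptation, and group sizes would not estimate prevalence in the species.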